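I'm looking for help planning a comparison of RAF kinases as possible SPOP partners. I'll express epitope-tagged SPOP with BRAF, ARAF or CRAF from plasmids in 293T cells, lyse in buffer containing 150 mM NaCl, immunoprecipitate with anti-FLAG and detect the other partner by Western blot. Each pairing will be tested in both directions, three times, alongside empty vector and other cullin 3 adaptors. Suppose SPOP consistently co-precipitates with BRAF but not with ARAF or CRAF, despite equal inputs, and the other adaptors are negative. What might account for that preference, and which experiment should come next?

SPOP recruits substrates to cullin 3 through its MATH domain, which binds short motifs in disordered regions, typically a nonpolar residue, a polar residue, serine, and then two serines or threonines. The RAF kinases share their folded domains but differ considerably elsewhere, and BRAF has a distinctive N-terminal extension.

The likeliest explanation is therefore an accessible SPOP-binding motif that BRAF has and the other two lack. Could overexpression have forced the association? It can favour weak binding, but ARAF and CRAF are equally abundant and stay negative, as do the other adaptors. Abundance alone would not produce that reciprocal, reproducible selectivity, so the preference is worth mapping.

Next, scan BRAF for matching motifs absent from ARAF and CRAF, starting with the N-terminal region. Delete each candidate or change its serines and threonines to alanine, then repeat the co-immunoprecipitation beside wild-type BRAF. Include SPOP lacking its MATH domain or carrying the binding-cleft mutation F133V. Loss of binding from both sides, with comparable expression, would strongly support recognition of BRAF through SPOP's usual substrate-binding site.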